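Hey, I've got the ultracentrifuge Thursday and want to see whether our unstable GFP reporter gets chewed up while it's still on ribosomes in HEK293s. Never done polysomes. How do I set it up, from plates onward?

I'd run 10 to 50% sucrose gradients and look for shortened reporter mRNA in the polysome fractions. Keep everything RNase-free.

- Seed one 15 cm dish per gradient to reach 70 to 80% confluence on Thursday.
- On Wednesday, layer 2.2 ml each of 50, 40, 30, 20 and 10% sucrose in SW41 tubes and refrigerate. Make these in 20 mM Tris pH 7.5, 100 mM KCl, 5 mM MgCl2 and 100 µg/ml cycloheximide.
- On Thursday, give one dish 5 µg/ml actinomycin D for about one reporter half-life, so new transcripts don't swamp the fragments. Leave another without it to check that it helps in HEK293s and preserves polysomes. Then add 100 µg/ml emetine to both for ten minutes to freeze ribosomes.
- Rinse cells with ice-cold PBS plus cycloheximide. Scrape into 500 µl of the gradient buffer without sucrose, adding 1% Triton, 1 mM DTT and RNase inhibitor.
- Ice for ten minutes, clear at 16,000 g for ten minutes at 4°C, and save 10% as input.
- Load about 10 A260 units, balance, and spin at 36,000 rpm for two hours at 4°C.
- Collect twelve fractions while recording A254, or pipette from the top and read A260. Extract with TRIzol LS.

Run a northern with 5′ and 3′ GFP probes. Shorter species seen only with the 3′ probe suggest 5′ decay, provided actin stays intact. Include a lysate treated with 30 mM EDTA, which should shift ribosome-bound fragments toward the top. If fragments are too faint, ligation-based 5′ RACE is more sensitive, and XRN1 knockdown helps them accumulate.

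Pour two spare gradients, since they're easily disturbed.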